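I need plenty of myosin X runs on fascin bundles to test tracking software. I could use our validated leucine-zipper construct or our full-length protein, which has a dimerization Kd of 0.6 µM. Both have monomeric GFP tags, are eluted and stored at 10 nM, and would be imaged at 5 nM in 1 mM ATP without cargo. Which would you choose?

With a weakly associating protein, I ask what concentration it is coming from, since complexes made in a rich stock may persist after dilution. Full-length myosin X held near 10 µM and diluted just before loading gives enough runs unaided, probably for that reason.

That requires dimers in the tube to begin with. Your stock is sixtyfold below the Kd, so only about 3% of its chains are paired, falling to under 2% for imaging. However fast you load, there is almost nothing to carry over, and the equilibrium estimate is a fair guide.

Choose the zipper construct, and run it at 5 nM by your normal procedure.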